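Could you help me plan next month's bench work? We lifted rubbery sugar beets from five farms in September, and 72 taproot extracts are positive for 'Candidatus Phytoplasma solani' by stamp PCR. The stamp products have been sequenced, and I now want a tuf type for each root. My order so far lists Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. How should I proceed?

Add fusAF1, fusAF2, tufBR1 and TaiI to that order. Your current primers can miss nearly half of infected taproots, and the extra ones should recover most of those, although evidence across regions is thin.

1. Run your nested PCR, starting with 20 ng DNA and 0.4 µM of each primer in 25 µL. Carry 1 µL of a 1:30 dilution into round two, and look for about 940 bp on 1% agarose.
2. For faint or empty lanes, switch primers before repeating or re-extracting. Amplify the original extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. Choose annealing temperatures with a gradient on a known positive.
3. Digest every product separately with HpaII at 37°C and TaiI at 65°C, because HpaII alone lets tuf-d pass as tuf-b. Use 8% polyacrylamide, with tuf-a, tuf-b and tuf-d references made using matching primers.
4. Sequence each multilocus genotype and random roots from every farm. Sequencing also separates tuf-b1 from tuf-b2.

Report how many roots each system typed, and keep double failures as partial genotypes.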